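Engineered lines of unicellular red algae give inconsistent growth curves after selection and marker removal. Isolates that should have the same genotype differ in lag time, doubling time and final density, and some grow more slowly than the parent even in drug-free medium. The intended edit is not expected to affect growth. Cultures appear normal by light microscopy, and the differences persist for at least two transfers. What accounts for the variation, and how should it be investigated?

The likeliest cause is clonal variation from secondary mutations or rearrangements fixed during selection and single-cell bottlenecks. Ganciclovir, if used, can be mutagenic. Also consider incomplete marker removal, extra integrations and ploidy changes. Inoculum condition could explain the lag, but less readily a persistent difference in doubling time.

First, grow the isolates and parent through about ten drug-free generations, then compare triplicates from exponential precultures at equal density. Randomise positions, control light, CO2 and evaporation, and check optical density against cell counts.

If the ranking holds, check the locus and marker by PCR, measure DNA content by flow cytometry, and sequence the outliers alongside the parent. Use at least three independent verified clones, with an unedited control taken through the same procedure. If all edited clones remain slow, test the edit itself by reverting it.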